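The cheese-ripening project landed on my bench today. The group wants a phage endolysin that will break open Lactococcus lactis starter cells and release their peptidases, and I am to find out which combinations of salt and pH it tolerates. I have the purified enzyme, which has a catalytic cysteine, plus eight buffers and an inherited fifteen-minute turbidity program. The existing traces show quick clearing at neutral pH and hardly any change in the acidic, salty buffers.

That program was sized for the best buffer. Unfavorable conditions can stretch the lag before lysis past an hour, after which clearing may still be fast. With fifteen minutes of data I could reject a perfectly usable condition, so run length is the main thing to change.

First, I will suspend cells near OD 0.6 in each buffer and use one enzyme concentration throughout, since dose also shifts the lag. Every buffer gets enzyme-free wells, because cells lose turbidity unaided.

Second, given the cysteine, I will add parallel wells with 10 mM dithiothreitol. Rescue would not prove that my stock was oxidized, as reductant in the reaction can affect lag even with pre-reduced enzyme.

Third, I will record for at least three hours, shaking briefly every five minutes. I will read each minute, or faster at first if the quickest drop spans too few points. Three hours is a thinly supported guide and this enzyme may differ, so I will extend unfinished runs and shorten future ones only after seeing the slowest condition finish.

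Fourth, I will correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with upper plateau A1, lower plateau A2, midpoint t0 and width τ. Each buffer gets a lag, t0 − 2τ, and a separate maximal rate, (A1 − A2)/(4τ), listed beside the neutral reference. For an immediate drop, I will mark the lag unresolved and measure the steepest slope directly. I won't trust fits to incomplete curves, and a flat trace will mean no lysis within that time at that dose.

Finally, I will look over the raw traces, since correction can create apparent differences in final OD. Viable counts against time-matched controls at one and three hours will show whether killing is late or absent. The later count alone would conceal a delay.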